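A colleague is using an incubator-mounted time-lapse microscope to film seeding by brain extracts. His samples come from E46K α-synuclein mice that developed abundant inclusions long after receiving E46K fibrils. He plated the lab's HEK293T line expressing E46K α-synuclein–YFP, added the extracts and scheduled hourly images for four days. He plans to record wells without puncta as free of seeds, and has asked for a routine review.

Blank movies would not establish that seeds are absent. Despite matching the sequence, this reporter can miss such extracts completely, perhaps because the cells divide faster than the aggregates multiply. Frequent imaging cannot correct that. Repeat the run with full-length E46K,A53T α-synuclein–YFP, which keeps the compatible mutation and adds one that hastens aggregation. The supporting evidence is sparse, so film both lines with inclusion-positive and control-inoculated brain. Compare aggregate fluorescence per cell with each line's own background, and rely only on a line that detects the known positives.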